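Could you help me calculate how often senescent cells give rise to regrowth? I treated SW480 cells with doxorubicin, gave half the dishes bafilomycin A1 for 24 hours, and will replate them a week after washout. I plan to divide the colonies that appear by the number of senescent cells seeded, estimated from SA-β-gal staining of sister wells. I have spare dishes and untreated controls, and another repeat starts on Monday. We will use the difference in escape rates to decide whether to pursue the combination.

Change the denominator first. Bafilomycin can almost eliminate SA-β-gal staining a week after washout, probably through lasting lysosomal disruption, while cells stay enlarged and p21-positive. If you missed nine in ten senescent cells, your escape rate would be ten times too high. Adding markers will not help while blue staining remains a requirement.

1. In Monday's repeat, sample and count both arms and untreated cells before bafilomycin, at washout and at replating.

2. Label sister wells with EdU for 24 hours. Score cells as senescent if they are EdU-negative and above the untreated 95th percentile for both size and p21.

3. Fix harvested adherent cells in 70% ethanol, add propidium iodide and RNase, and collect at least 10,000 events on a logarithmic DNA scale. Remove doublets while keeping giant cells.

4. Align histograms on the untreated G1 peak and use the same 2C, 4C, 8C and 16C gates throughout. Report cells above 4C divided by all intact single cells, and that fraction times the dish count. Delayed diploid regrowth can raise the fraction alone. If polyploidy is rare, rely on imaging.

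5. Measure secreted IL-8 and VEGF per cell for corroboration. Measure death too, since it can accompany raised IL-8.

6. Record SA-β-gal separately. It should broadly track your score after doxorubicin alone, and an isolated collapse after bafilomycin suggests interference. Bright LysoTracker staining does not validate it, and side scatter is a doubtful replacement.

7. Calculate colonies ÷ (cells seeded × the fraction from step 2). Also report colonies per cell seeded.

Call the result an apparent escape rate, because cells that never arrested can also form colonies. Tracking individual large cells will help establish which produce progeny. The interference evidence rests mainly on one colon line at one dose, so complete step 6 in your SW480 cells before deciding on the combination.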